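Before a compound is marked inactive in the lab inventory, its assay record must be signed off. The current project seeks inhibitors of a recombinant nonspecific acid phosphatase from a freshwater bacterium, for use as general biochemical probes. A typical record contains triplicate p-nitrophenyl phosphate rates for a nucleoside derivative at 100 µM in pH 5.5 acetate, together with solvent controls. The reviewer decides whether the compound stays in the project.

1. Withhold sign-off if the record contains only acidic measurements. A compound that does nothing or speeds the enzyme up near its optimum may still inhibit under mildly alkaline conditions.
2. Request parallel runs at pH 5.5 and in phosphate-free pH 8 buffer, with matched salts. Reversal has little evidence behind it and cannot be predicted, so each candidate needs its own measurement.
3. Require linear time courses. Weak activity at pH 8 calls for more enzyme or time, since omitting that condition defeats the check.
4. Confirm that 60 µL samples were stopped in 100 µL of 3 M NaOH before reading at 405 nm. Otherwise, pH itself changes the colour.
5. Calculate blank-corrected compound rate divided by blank-corrected solvent rate separately for each pH. A pooled value can conceal inhibition.
6. Follow up ratios above one with a dose series across pH and a tag-free protein check, because stimulation suggests an interaction that tags can influence.
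7. Approve rejection only if no condition gives reproducible inhibition beyond control scatter. Otherwise, record the inhibitory pH for kinetic confirmation.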